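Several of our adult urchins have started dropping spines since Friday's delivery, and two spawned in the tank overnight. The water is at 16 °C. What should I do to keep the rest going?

Change about half the water now with temperature-matched seawater, and move the spawners and spine droppers into separate aerated containers. This is probably shipping stress, and spawn fouls the water and can trigger the others.

Siphon out debris, rinse filter pads in seawater and repeat changes until the water clears. Test daily, aiming for undetectable ammonia and nitrite, salinity of 33 to 35 ppt and pH near 8.1. If they're purple urchins, cool them to 12 °C over a day or two. Your 16 °C suits Lytechinus pictus, but L. variegatus prefers about 22 °C.

Hold off feeding for a few days, and remove any with limp tube feet and unresponsive spines or a foul smell. Tell the supplier today, as they may replace losses.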